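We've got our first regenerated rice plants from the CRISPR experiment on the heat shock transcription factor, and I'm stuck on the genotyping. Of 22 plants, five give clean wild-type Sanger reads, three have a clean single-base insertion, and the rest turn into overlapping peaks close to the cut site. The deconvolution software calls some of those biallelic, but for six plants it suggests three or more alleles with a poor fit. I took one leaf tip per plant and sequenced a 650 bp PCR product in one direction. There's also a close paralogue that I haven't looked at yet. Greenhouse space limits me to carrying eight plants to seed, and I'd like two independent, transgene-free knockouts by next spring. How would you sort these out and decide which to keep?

I'd keep the three clean insertion plants and the five best biallelic ones, favouring frameshifts on both alleles and plants from different calli, since regenerants from one callus may be the same event. The six poor fits are probably chimeric, although noisy reads or coamplification of the paralogue could look similar. Mixed peaks starting at the cut site suggest real editing, whereas mixed peaks before it suggest a PCR or sequencing problem.

Check the paralogue first. Align your guide and primers against it, and if the guide has a PAM and three or fewer mismatches there, sequence that site in every candidate with specific primers. Then re-extract the candidates, pooling leaves from several tillers, and sequence in both directions alongside a wild-type control. Clean insertions are probably homozygous, but a large deletion can hide the second allele, so try a 2 to 3 kb PCR too. If you're short of good plants, resolve the ambiguous ones by amplicon sequencing or by sequencing about ten clones each. Otherwise drop them, along with the wild types.

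Rank the candidates by whether the frameshift falls before or within the DNA-binding domain, then by an intact paralogue, plant health and low T-DNA copy number if you can measure it. Avoid in-frame alleles, and ideally end up with two different mutations. Bag the panicles and keep the plants away from heat at flowering.

Sow about 24 to 48 T1 seeds per plant in trays and screen by PCR for both Cas9 and the selectable marker, with an endogenous gene as a control. A single insertion locus gives about a quarter transgene-free, and half of those from a biallelic parent will be homozygous. Two loci give only one in sixteen, so sow more for those families. Resequence the target and paralogue in the keepers, since T0 leaves don't always predict what is inherited. To save time, break dormancy in fresh, dried seed with three to five days at 50°C.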